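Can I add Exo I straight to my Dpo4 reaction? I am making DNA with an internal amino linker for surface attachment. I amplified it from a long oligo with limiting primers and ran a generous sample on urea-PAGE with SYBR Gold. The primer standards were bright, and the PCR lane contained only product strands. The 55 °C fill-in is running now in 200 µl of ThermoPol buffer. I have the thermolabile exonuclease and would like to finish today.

Yes, you can add it directly. The deciding detail is that your PCR lane has no detectable primer on a gel that plainly shows your primer standards.

Direct addition causes trouble when unused primers are carried into the fill-in. They can anneal to one another once the temperature drops to 37 °C, where Dpo4 is still able to extend them with the remaining dNTPs. That makes double-stranded dimers, which Exo I will not remove. Had you seen primers, or skipped the gel, I would tell you to remove the polymerase and dNTPs on a column before digesting. Your PCR has already depleted the starting material for that side reaction, so an extra column would just cost time and DNA.

Cool your 200 µl, add 1 µl of the enzyme, and give it 4 minutes at 37 °C. Leave it on ice while the block warms, then inactivate for 1 minute at 80 °C. Finish with a column, washing twice and eluting in 10 mM Tris-HCl, pH 8.0, and run your usual gels on the product.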